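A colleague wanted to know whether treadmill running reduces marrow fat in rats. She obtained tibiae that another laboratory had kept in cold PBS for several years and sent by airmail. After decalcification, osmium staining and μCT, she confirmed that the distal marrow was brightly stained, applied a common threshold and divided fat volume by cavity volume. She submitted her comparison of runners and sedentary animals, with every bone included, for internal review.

The distal check shows that the stain worked there, but it cannot show that the proximal marrow is still present. In mice, tibiae with similar histories can tear open proximally and lose fat while the distal region is unaffected. The evidence is narrow and the cause unsettled, so she should check directly whether these rat bones did the same. Leakage in runners would mimic an exercise benefit, whereas leakage in controls could erase one. Her denominator includes any vacated space and corrects neither error.

She should return to coded, unsegmented cross-sections, adjust the display to show the cortex, and mark each bone intact or ruptured. Rupture means a broken wall with lost or protruding marrow, as distinct from a vascular channel or naturally sparse fat.

Next she should count ruptures in each group and compare the two classes by region, matching sex and exercise. Proximal and total results should be recalculated from intact bones alone. Undamaged distal regions can stay if the classes agree there. The revision should state the sample size for each region.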